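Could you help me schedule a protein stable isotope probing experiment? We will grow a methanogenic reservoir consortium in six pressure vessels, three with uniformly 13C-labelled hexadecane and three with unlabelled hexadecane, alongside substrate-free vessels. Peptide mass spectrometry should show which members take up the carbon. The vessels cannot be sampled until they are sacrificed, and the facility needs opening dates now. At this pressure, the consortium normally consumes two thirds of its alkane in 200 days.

The natural first choice is to open all six on day 200. However, fully labelled hexadecane can be degraded many weeks later than the ordinary compound, despite carbon's small kinetic isotope effect. That happens during growth, so measuring peptides offers no escape from comparing cultures at different stages.

Book the unlabelled vessels for days 180, 200 and 230. Book the labelled vessels over a later, broader window, on days 210, 280 and 340, and ask whether space could be held until day 400. You lose same-day replicates, but improve the chance of a usable pair whether or not a lag occurs.

At each opening, quantify residual hexadecane and calculate the fraction consumed. Compare peptide spectra between vessels with the closest fractions, even if they were opened months apart. Where the alkane is exhausted, labelled peptides may belong to cross-feeders.

These dates are a hedge, because the lag is sparsely documented and its cause is unknown. Plot consumption against age for both treatments, and schedule your next run from that.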